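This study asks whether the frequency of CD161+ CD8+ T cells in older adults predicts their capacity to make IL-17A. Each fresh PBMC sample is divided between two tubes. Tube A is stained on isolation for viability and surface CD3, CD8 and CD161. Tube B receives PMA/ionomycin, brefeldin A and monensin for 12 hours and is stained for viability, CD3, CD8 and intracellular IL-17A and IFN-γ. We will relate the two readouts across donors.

CD161 will be analyzed from the conventional surface stain. Such a stain undercounts positive cells when it follows strong stimulation, because PMA/ionomycin removes much of the protein from the surface, apparently by internalization. In that circumstance, clone DX12 should be added with the cytokine antibodies after permeabilization to recover signal. Here CD161 is read only in tube A, whose cells never encounter the stimulus. No change in staining order or retention measurement is needed.

The analysis will proceed as follows.

1. In both tubes, we will gate lymphocytes, single cells, live cells and then CD3+ CD8+ cells. Minimum viability and event counts will be fixed before the readouts are linked.
2. In tube A, we will set the CD161 boundary with a fluorescence-minus-one control handled like the sample. The predictor will be the number of CD161+ CD8+ T cells divided by all CD8+ T cells.
3. In tube B, we will set cytokine gates against a matched unstimulated control. The outcome will be the number of IL-17A+ CD8+ T cells divided by all CD8+ T cells, less the control frequency. IFN-γ will be treated the same way as a secondary outcome.
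4. We will plot outcome against predictor, with one point per donor, and report the Spearman correlation with its confidence interval.
5. We will describe the predictor as surface CD161 on freshly isolated cells.

The result will show whether donors with more CD161+ cells at rest tend to have more IL-17A producers after activation. Because the measurements come from separate tubes, it will not establish which individual cells made the cytokine, and our conclusions will remain at the donor level.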